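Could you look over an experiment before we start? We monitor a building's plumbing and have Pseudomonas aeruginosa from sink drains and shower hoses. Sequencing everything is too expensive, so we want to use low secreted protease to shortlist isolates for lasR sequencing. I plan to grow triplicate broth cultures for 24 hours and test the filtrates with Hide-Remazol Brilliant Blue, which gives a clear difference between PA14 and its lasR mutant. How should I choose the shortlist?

Change the substrate first, and build your shortlist from casein and elastin results. Some lasR mutants digest hide about as well as their parents, so you could discard the very isolates you want. Your PA14 result speaks only for that background.

Dilute the filtrates with medium to one harvest OD600 equivalent. For casein, load 30 µL onto 6 mm disks on milk agar and measure clearing beyond the disk diameter after 16 hours at 37°C. For elastin, combine 100 µL with 10 mg Elastin-Congo Red and 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5. Shake for 6–18 hours at 37°C, spin, and read A495 against a medium blank.

Calibrate both with diluted PA14 filtrate, and put each cutoff between your parent and mutant controls. Shortlist everything low on both, even if its hide value is normal, and retest mixed results.

Hide's miss rate in plumbing isolates is unknown, and these assays may also miss mutants. Sequence a few apparently intact isolates to check.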